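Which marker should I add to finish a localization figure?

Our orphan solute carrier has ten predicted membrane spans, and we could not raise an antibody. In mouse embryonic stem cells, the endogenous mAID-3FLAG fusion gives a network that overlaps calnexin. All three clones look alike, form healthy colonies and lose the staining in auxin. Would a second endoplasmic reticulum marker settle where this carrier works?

Another marker would only confirm where the fusion sits. Degrons can hold multipass proteins early in the secretory pathway without harming growth, and every clone would share that fault. Evidence is limited, so check directly.

Make an otherwise identical knock-in with 3FLAG alone. Co-stain it beside untreated degron cells, comparing the fraction of each cell's background-subtracted signal in each organelle. Base your figure on the small tag. If it disagrees or also overlaps calnexin, verify with another tag position. After that comparison, use the degron clones for depletion, with rescue and independent knockdown controls.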